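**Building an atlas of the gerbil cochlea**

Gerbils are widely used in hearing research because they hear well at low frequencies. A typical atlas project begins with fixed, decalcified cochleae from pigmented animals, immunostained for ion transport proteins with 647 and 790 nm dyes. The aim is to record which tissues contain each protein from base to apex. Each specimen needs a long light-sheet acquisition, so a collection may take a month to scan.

The decisive choice is the liquid in which specimens wait. Dibenzyl ether (DBE) seems suitable because many dyes persist in it. In mouse cochleae, however, storage beyond one to two weeks produces nonspecific fluorescence in the stria vascularis at 647 nm and, most reliably, 790 nm. It intensifies even as fading pigment improves transparency, and it can surpass the antibody signal. An atlas could thus assign a protein to a tissue that lacks it. Neither a randomised queue nor subtraction of surrounding background corrects this.

The evidence is qualitative and confined to one pigmented mouse strain. For gerbils, treat the following as starting conditions, and expect that larger specimens may need longer incubations.

**Select the medium.** Use ethyl cinnamate (ECi) when cleared material must wait, since mouse signal and background remain stable in it for several weeks. More pigment survives, so verify that strial targets can be detected. Reserve DBE for batches begun about three days before a session and imaged within a week. Later batches can be stained later or refrigerated uncleared at 4 °C in PBS with azide, away from light, although this hold is unproven.

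**Mount gently.** Cut away excess bone and vessels, and embed in 1% low-melt agarose, orienting the modiolus perpendicular to the optical path. Rocking or shaking at any stage risks tearing the organ of Corti.

**Dehydrate.** Allow one hour in each of 20, 40, 60, 80 and 100% ethanol, then a night in fresh 100%. An occasional inversion provides enough mixing.

**Clear.** For ECi, immerse directly, leave at least overnight, and store in darkness at room temperature. For DBE, use 2:1 dichloromethane and ethanol for three hours, neat dichloromethane twice for 15 minutes, and DBE for about a day. These specimens can be imaged in ECi after at least an hour's equilibration, but prolonged storage after that transfer is untested.

**Establish the limit.** Carry gerbil controls without primary antibody through the same schedule, and chart every region against storage time, channel by channel. Keep storage shorter than the time at which their stria starts to brighten.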